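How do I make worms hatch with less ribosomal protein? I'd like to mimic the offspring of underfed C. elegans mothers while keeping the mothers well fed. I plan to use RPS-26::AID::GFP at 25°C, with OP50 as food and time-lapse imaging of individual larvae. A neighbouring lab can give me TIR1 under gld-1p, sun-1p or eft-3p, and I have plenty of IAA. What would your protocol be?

Best answer: Notice that you will act on the mother but judge success in her offspring. An inducible system has two settings, where and when its machinery is present, and how much inducer it receives. The second is easier to adjust, but it may never compensate for a poor choice of the first.

For you, those settings are the TIR1 promoter and the IAA concentration. It would seem reasonable to take gld-1p, since eggs come from the germline, but hatchling RPS-26 doesn't fall with it even after mothers are reared on 1 mM. Its activity is mainly distal, so late oocytes might replenish the protein, although strength or timing could equally be responsible. You could lose weeks on a flat dose curve. The eft-3p driver does work, but also targets the mother's soma.

Commit to sun-1p before you titrate anything. It is active in the germline and early embryo.

Make the driver and tag homozygous, and raise mothers without auxin until L4. Give them 250 µM IAA for 24 hours, keeping untreated controls of the same strain. Pick 1.5- to 2-fold embryos into auxin-free chambers with food. At hatching, expect about 12% less background-subtracted fluorescence per body area, which resembles maternal dietary restriction. Measure growth between roughly 2.5 and 6 hours, since the slowdown fades as protein levels recover during L1.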